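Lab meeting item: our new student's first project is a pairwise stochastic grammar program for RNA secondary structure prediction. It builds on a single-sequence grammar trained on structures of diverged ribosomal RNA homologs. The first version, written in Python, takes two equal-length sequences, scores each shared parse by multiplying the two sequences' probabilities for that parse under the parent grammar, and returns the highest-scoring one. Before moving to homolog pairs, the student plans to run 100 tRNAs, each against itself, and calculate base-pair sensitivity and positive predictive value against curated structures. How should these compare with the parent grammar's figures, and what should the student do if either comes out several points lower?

The expected result follows from the scoring rule. If the parent grammar assigns probability p to a sequence with a given parse, pairing that sequence with itself gives the parse a score of p squared. Squaring preserves the order of nonnegative numbers, so the highest-scoring shared parse is the parent's highest-scoring parse. The predicted structures, sensitivity and positive predictive value should therefore be identical, apart from ties.

It would be tempting to blame a shortfall on training with diverged homologs, or on the absence of covariation between identical sequences. Those explanations could apply to a model with learned joint emissions, but this program has no parameters describing divergence. Likewise, any difficulty in transferring from ribosomal RNA to tRNA, or any error in the curated structures, affects both programs equally. Accepting such an explanation would let a defect pass into the homolog experiments, where there is no exact answer to expose it.

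Numerical underflow is also an unlikely cause. A 76-nucleotide parse might have a probability around 10^-60, whose square is comfortably within the range of ordinary Python floats, although single-precision arrays would fail. Different tie-breaking could change some structures, but those parses would have equal parent scores. A real difference could arise if the parent's figures came from posterior decoding or different evaluation rules, so the baseline must use its single best parse on the same 100 tRNAs with the same scoring script.

Against that baseline, a drop of several points almost certainly signals a bug, and sampling noise cannot explain it. The student should hold off on homolog pairs, take the shortest tRNA whose predictions disagree, and compare the two dynamic programming tables. Every pairwise log score should be twice the parent's. The first cell violating that relation locates the error, while agreement throughout points to traceback or tie-breaking. Work should resume once every prediction matches or is a verified tie.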